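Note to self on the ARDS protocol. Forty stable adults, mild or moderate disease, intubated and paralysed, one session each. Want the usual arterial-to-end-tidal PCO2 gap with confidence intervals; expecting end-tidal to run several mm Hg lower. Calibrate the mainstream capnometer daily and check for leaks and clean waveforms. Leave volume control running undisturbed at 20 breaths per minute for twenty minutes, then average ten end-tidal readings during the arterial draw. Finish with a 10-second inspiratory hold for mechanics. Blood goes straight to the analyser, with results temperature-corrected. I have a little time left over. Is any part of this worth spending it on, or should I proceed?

The capnometer records the PCO2 of the last gas exhaled in each breath, and the analyser records the PCO2 of arterial blood. Their difference is meant to represent the usual gap in these patients during ordinary ventilation. For that to hold, both numbers must be accurate, describe the same moment and come from an undisturbed state.

At 20 breaths per minute, expiration lasts around two seconds, and an unevenly emptying ARDS lung may still have a rising plateau when the next breath begins. End-tidal gas may therefore fall short of what a longer expiration would deliver. That would matter if I were claiming to measure mean alveolar PCO2 or pure dead space, but here it is part of the gap I want. Leaks and distorted traces would be true artefacts, and those are already checked. A mainstream sensor avoids sampling-line distortion, and it is calibrated daily.

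The inspiratory hold gives me more pause, because ten seconds without ventilation lets carbon dioxide accumulate and mix, which would raise the next end-tidal values and could narrow the gap. But the hold comes after the blood and the ten readings have been collected, so it cannot affect them. With one session per patient, there is no later measurement for it to carry into either.

Twenty undisturbed minutes in stable, paralysed patients should give a reasonably steady state, and averaging about thirty seconds of breaths during the draw means that any slow residual drift affects both measurements together. Prompt analysis limits changes in the syringe. Temperature correction puts the blood value at the temperature at which the lung exchanged the gas, so fever or hypothermia should not create a false difference.

Forty patients give forty independent differences, so an ordinary confidence interval for the mean is appropriate, with a width of roughly a third of a standard deviation on either side. It will describe stable mild or moderate ARDS at these settings, which is the population I set out to study. I will proceed with the protocol as written.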